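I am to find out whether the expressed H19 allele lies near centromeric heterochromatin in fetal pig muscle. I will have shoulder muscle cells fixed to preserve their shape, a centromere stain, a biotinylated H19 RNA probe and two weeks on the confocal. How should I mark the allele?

The obvious marker is the transcript, but that means finding a source by its output. Output that travels will put the source wherever it ends up. In roots, free mCherry slips into adjacent cells and makes them seem to express it. My equivalent is H19 RNA, whose single spots mostly lie away from both loci in this tissue, probably through migration. I could invent contacts or miss real ones.

So a compact spot tells me only where RNA is, unless I see the gene beneath it. I'll develop the RNA with tyramide, denature, and add a locus probe. If many spots are over about 1 µm from both alleles, as I expect, I'll tag the paternal copy with nascent IGF2 RNA and measure from the other, presumably maternal DNA signal.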